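About 400 µm below the surface of an anaesthetised adult rat's sensory cortex, slow brain waves change sign. In two-week-old pups, this happens at roughly twice the depth, because their middle-layer currents are still weak. Anyone identifying layers by the adult landmark will label them wrongly.

A fluorescent reporter offers a second example. Its rise marks the start of DNA replication in steadily dividing breast epithelial cells. After growth-factor starvation, detectable replication lags behind it, possibly owing to replication stress, so the customary reading is early.

Each marker gets its meaning from one population and misleads when that meaning is assumed in another.

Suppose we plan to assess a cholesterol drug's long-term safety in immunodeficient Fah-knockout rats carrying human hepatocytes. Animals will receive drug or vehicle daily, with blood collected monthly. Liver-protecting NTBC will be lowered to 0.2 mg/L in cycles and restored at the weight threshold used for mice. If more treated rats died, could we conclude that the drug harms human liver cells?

This design also lets a marker from one population govern another, where it may signify something different.

| Marker | Source | New subject | Error |
|---|---|---|---|
| Wave reversal | Adults | Pups | Predicted too shallow |
| Reporter rise | Dividing cells | Previously starved cells | Replication dated early |
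| Weight loss | Mice | Rats | Rescue tends to be late |

These cases share a logic, though their mechanisms differ. Rats happen to decline far faster than mice, and even 0.2 mg/L typically kills them in about three weeks if continued. A drug that merely helped maintain weight could delay rescue and appear toxic. Excess deaths would therefore not establish damage to human cells.

Because weight does not reliably report liver injury in these rats, give both groups the same predetermined cycle. Start a week before transplantation, alternating seven days at 0.2 mg/L with four at 5 mg/L. Evidence supports this cycle combined with retrorsine pretreatment to block host hepatocyte proliferation, with the benefit of timing alone unmeasured. Confirm it in untransplanted animals, since nine-day phases kill about half. Rescue sick rats early, record those rescues by group, and restore everyone else's full dose on the appointed day.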